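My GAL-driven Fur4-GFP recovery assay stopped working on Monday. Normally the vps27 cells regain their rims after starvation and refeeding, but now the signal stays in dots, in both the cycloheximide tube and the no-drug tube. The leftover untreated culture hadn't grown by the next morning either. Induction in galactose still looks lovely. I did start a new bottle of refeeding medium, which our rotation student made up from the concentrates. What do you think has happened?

The new bottle most likely lacks glucose. The cells would simply still be starving, which explains both the persistent dots and the lack of growth without drug.

Check it with a glucose strip, or split starved cells between the new medium, the new medium plus 2% glucose from a trusted stock, and a known good batch. Look for rims at your usual time and leave the tubes overnight for growth.

If glucose rescues them, you have your answer. If only the good batch works, suspect missing nitrogen base, a missing supplement or a dilution error. Either way, remake the bottle, and go through the concentrates with the student, since the carbon-free starvation recipe is an easy one to follow by mistake.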